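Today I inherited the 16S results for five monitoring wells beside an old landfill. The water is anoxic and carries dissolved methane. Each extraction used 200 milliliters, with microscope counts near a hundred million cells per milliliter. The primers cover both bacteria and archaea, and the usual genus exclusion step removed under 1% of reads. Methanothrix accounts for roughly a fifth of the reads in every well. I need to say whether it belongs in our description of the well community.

I should include Methanothrix as an abundant member of the community and finish the ordinary analysis.

I would hesitate if this were nearly sterile water. In that setting, the little DNA introduced during extraction can rival the sample's own, and it sometimes includes methanogens. Exclusion lists drawn mostly from bacterial work let them through, and methane in the water makes them look convincing. I would then need sequenced blanks, amplified with primers that detect archaea, before claiming residence.

Here, though, 200 milliliters at a hundred million cells per milliliter puts about twenty billion cells into each extraction. Trace laboratory DNA cannot reasonably account for a fifth of the resulting library. Nor did filtering create that share, since removing a fraction f scales the remainder by 1/(1 − f), which is at most about 1.01 here.

I will tabulate relative read abundance for each well, include the cell counts, and note that the result agrees with the water chemistry. This conclusion needs no additional investigation beyond our routine quality checks.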